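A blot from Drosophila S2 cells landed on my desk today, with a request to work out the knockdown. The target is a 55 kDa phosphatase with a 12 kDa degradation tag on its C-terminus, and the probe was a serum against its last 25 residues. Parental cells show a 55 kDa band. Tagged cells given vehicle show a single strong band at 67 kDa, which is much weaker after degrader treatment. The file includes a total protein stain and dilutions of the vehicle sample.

The usual first move is to compare the treated and vehicle bands, and here that is right. A tail serum can lose all binding when a tag occupies the terminus, which would leave tagged lanes blank regardless of treatment. But this serum gives a strong 67 kDa band in vehicle-treated cells, so it detects the fusion and I need no other antibody. I will confirm from the dilutions that both signals are in the linear range, normalise to total protein, and report depletion as 1 − (treated signal / vehicle signal).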